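# Separating wash drift from cleavage on Ni-NTA sensors

When you measure proteolysis as signal loss from a biosensor, substrate that washes off looks like cleavage. In bio-layer interferometry with His6-MBP-fluorescent protein substrates on Ni-NTA near pH 5.5, signal falls moderately during a first wash in a tube, then stops falling during a second wash in a drop. Taking the first wash as your background would therefore overestimate drift during the reaction.

## Why it happens

Acid may contribute to the decline, because His-tag binding to Ni-NTA weakens below about pH 6. One possible explanation for the flattening is that released substrate rebinds in the small drop. Another is that loosely bound protein has already washed off, so either vessel would look flat by then. The drop wash comes later, is shorter and differs in shape as well as volume, so copy the whole sequence before varying its parts.

## What to do

1. Load 14 µM purified substrate for 60 seconds in a 4 µL drop.
2. Wash for 60 seconds in a 250 µL tube.
3. Wash for 30 seconds in a 4 µL drop of reaction buffer. If the reaction contains DMSO, add an extra wash with matching DMSO.
4. Run proteolysis in a 4 µL drop.

Run a buffer blank and an inactive or fully inhibited enzyme control through the same sequence. With these substrates, inactive or fully inhibited HIV-1 protease gives a nearly flat trace, while active protease gives a clear fall.

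## How to check

Pass one loaded sensor through enzyme-free buffer in a tube, a drop, a fresh tube and a fresh drop, for 60 seconds each. Compare slopes, ignoring transfer jumps.

- If the decline returns in the second tube and stops again in the drop, the vessel matters, so measure in drops.
- If the trace stays flat in the second tube, washing time explains it, and either vessel will do.
- If drops also decline, subtract a matched blank, and try a pH above 6 if your enzyme tolerates it.

## How far it reaches

This behavior holds for short BLItz runs at room temperature and 2200 rpm, in acetate-phosphate buffer with 2 M NaCl and 5% glycerol. Don't assume that it carries over to other proteins, buffers, temperatures, longer runs or plate-based instruments.

## When tubes are fine

An all-tube assay is fine if its matched blank drifts negligibly compared with cleavage.

Start with the tube-then-drop sequence, and read a fall as cleavage when matched controls stay nearly flat.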